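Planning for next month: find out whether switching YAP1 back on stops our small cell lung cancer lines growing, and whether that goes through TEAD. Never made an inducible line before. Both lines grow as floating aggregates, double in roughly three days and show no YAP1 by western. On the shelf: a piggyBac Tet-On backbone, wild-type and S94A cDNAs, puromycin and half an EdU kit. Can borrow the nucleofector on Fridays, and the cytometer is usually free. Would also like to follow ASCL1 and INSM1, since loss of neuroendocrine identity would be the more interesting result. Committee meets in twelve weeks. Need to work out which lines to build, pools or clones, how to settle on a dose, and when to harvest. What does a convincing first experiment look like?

I'd build wild-type, S94A and inducible GFP (or empty-vector) pools in both lines, and compare each with and without doxycycline. Clones would take too long and vary in neuroendocrine state.

1. Before starting, I need transposase plasmid, tet-free serum, probably more EdU, and a puromycin kill curve (0.25 to 2 µg/mL). Cloning and a GFP nucleofection trial should happen now.
2. In weeks 1 to 5, I'll nucleofect two million gently dissociated cells at about 3:1 transposon to transposase, select after three or four days, expand and freeze. The second Friday is my backup, with lentivirus if survival is poor.
3. In week 6, I'll titrate doxycycline from 10 to 1,000 ng/mL for 48 hours, choosing doses that match wild type and S94A near a YAP1-positive line's level. Flow staining will show what fraction induces.
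4. Weeks 7 to 10 cover three staggered inductions, refreshing doxycycline every two days. On days 3, 7 and 14, I'll collect viable counts, two-hour EdU pulses and blots for YAP1, ASCL1, INSM1 and cleaved PARP, with CTGF and CYR61 qPCR on day 3.
5. I'll compare each construct's doxycycline response with the control pool's, since any marker rise with S94A would exaggerate repression if it were my baseline. In virus-positive Merkel cell carcinoma, S94A can raise T antigen while wild type lowers it, though it may be neutral here.

YAP1 may make cells stick down, so I must harvest both floating and attached cells.

Convincing would be slower growth and marker loss relative to the control pool with wild type, but not equally expressed S94A, in both lines. That leaves two weeks for slippage or confirmation with a TEAD inhibitor.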